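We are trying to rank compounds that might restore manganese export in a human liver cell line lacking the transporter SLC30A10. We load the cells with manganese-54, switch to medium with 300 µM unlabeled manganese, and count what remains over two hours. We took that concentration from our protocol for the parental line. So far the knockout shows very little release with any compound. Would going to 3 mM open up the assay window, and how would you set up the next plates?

Going higher could narrow your window. Cells short of exporters may fill with chase manganese, which can inhibit them and dilute the tracer competing for export.

First, determine each line's half-inhibitory manganese concentration for growth in your medium. Try several chase doses, starting around a tenth of the knockout's value and keeping a large excess over the tracer.

Next, measure total cellular manganese by ICP-MS before and after each dose in parallel nonradioactive wells, since counts cannot reveal overload. If label loss slows while total manganese soars, use a lower dose. That pattern does not show that total export fell.

Fit C(t) = C0 × exp(−kt), and compare k and the fraction retained, alongside unchased wells. A gentle chase may allow tracer reuptake, so report net rates and include a metal-free chelator chase that the cells tolerate.

This caution comes from limited work on bacterial zinc and may not hold in liver cells. Check it on one pilot plate before ranking compounds, and repeat the total manganese measurement for your hits.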